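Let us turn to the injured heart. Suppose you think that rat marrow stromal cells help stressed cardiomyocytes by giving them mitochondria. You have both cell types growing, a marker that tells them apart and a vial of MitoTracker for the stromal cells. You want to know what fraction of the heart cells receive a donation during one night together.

Most people would stain, rinse, wait an hour and mix. Unfortunately, the donors are still shedding dye, so a heart cell can glow without receiving a single mitochondrion. Give that dye a day to escape first. Stain the attached donors, wash them extensively and rest them in fresh medium overnight at minimum, ideally for 24 hours. Then throw that medium away, harvest and wash twice more. The evidence for this interval is narrow, so test it: filtered medium conditioned by your rested donors for another night should leave cardiomyocytes dark.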